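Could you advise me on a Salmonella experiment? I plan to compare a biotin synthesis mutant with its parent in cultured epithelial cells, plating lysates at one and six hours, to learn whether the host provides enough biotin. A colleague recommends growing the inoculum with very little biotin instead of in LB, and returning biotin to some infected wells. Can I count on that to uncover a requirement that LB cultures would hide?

You can't count on it for Salmonella and biotin, where the effect isn't established, but you should do it before believing a normal six-hour count. It does work for Listeria menD and menF mutants. They multiply normally in mouse macrophages for hours after rich broth, probably on leftover menaquinone, and limiting menaquinone beforehand exposes their defect.

First titrate biotin in defined medium, choosing one dose that restricts the mutant's yield and another that supports full growth. Prepare both strains at each dose and in LB. Infect with matched viable counts, and give half the wells from every preparation generous biotin. Divide each six-hour count by its corresponding one-hour count, so that weak invasion can't pass for weak replication.

If the mutant fails even after the generous preculture, or added biotin doesn't help, look into the medium, starvation damage, biotin delivery or a missing pathway intermediate. If the limited mutant keeps up, conclude that synthesis isn't needed over this interval. If it alone falls behind and biotin restores it, report a requirement that depends on earlier biotin supply.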